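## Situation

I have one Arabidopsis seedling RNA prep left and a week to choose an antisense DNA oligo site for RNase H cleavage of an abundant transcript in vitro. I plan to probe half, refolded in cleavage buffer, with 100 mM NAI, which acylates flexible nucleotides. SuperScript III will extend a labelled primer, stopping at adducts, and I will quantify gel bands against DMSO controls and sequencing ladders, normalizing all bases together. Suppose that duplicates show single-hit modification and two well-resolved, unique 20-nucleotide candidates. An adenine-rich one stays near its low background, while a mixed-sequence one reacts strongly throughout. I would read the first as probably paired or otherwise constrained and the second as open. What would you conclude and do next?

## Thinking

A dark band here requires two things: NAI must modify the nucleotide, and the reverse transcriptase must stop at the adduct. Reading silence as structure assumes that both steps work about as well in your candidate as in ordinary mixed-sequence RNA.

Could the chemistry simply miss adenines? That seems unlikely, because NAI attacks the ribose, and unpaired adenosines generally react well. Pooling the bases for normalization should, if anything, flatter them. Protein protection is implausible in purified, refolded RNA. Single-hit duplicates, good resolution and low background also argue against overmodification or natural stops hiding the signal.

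Could the stopping step miss them instead? Your readout counts primer extensions that halt at an adduct, so the enzyme does not have to copy through the modification and leave a mutation behind. The obstacle is the same bulky group on the ribose whichever base is attached, and nothing you describe suggests that it would go undetected across a whole twenty-nucleotide window. The strong bands at the mixed site show that both modification and stopping work in this reaction. An open adenine-rich stretch should therefore give clear bands, and its silence most probably means that it is paired, stacked or otherwise constrained.

That leaves the mixed-sequence site as the natural choice. It is unique, reacts throughout in both duplicates, and was probed in the buffer in which you will cut. It should also form a more stable hybrid than adenine-rich RNA would with a thymine-rich oligo. More probing would use scarce RNA with little chance of changing the decision.

I would accept your reading and order the antisense oligo against the mixed-sequence site. Since flexibility does not guarantee cleavage, try it with RNase H on a small aliquot of the unprobed half, refolded in the same way, beside a no-oligo control. If the expected product appears, go ahead with the rest.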